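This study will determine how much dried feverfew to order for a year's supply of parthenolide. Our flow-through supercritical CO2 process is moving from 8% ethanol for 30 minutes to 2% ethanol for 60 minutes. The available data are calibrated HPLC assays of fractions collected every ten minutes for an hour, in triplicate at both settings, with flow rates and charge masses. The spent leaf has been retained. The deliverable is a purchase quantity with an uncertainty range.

We will first estimate a separate yield plateau for each ethanol level. Cumulative parthenolide per gram will be fitted, run by run, to Y = A × (1 − exp(−kF)), where A is the plateau, k is the rate constant and F = flow × time / leaf mass. Plateaus will be pooled only if the curves converge.

Reduced modifier can cap recovery at a lower level, in which case a common plateau would overstate yield and leave us short of leaf. It can also merely delay recovery, so assuming an early plateau could cause overbuying. Because outside evidence is inconsistent, the benefit of the second half hour will come solely from our 2% fractions. An apparently low plateau will be checked by re-extracting the spent leaf at 8%.

Projected yield will equal current yield multiplied by the 2%-to-8% ratio at 30 minutes and by the 2% runs' own 60-to-30-minute gain, provided production uses the same F. The order will equal annual demand divided by that yield, with its range derived from the replicates.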